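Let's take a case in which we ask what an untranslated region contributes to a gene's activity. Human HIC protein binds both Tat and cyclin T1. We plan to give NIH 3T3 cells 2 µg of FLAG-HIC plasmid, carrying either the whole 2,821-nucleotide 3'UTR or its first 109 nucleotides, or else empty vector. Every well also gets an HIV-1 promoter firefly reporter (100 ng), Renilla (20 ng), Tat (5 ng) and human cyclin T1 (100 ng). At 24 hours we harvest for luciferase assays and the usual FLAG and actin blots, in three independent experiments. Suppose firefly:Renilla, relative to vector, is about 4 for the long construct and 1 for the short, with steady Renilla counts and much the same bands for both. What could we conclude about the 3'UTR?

Because 3'UTRs often govern mRNA stability and translation, we first ask whether the long construct simply makes more HIC protein. That would be an attractive explanation, given that the protein binds Tat and cyclin T1. However, the FLAG bands are much the same against actin, and a difference too slight to see on a blot is unlikely to separate fourfold activation from none. Steady Renilla counts also tell us that the ratio rises through the firefly signal, with no sign of unequal transfection or a general boost in expression.

The short construct is therefore informative: it supplies a comparable amount of HIC protein yet does no more than empty vector. The activity follows the extra untranslated sequence, which points towards a role for the RNA itself, although we have not tested whether it can act without the coding region.

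We conclude that 3'UTR sequence beyond the first 109 nucleotides is required for HIC's roughly fourfold stimulation of the Tat-driven HIV-1 reporter, and that it contributes by some means other than raising HIC protein levels.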